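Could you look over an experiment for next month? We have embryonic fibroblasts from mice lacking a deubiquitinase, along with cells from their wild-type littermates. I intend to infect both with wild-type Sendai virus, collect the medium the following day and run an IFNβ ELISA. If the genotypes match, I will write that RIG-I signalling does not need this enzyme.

A match would not support that sentence. Mouse fibroblasts without TRAF6 secrete normal interferon with wild-type Sendai, yet their IL-6 is impaired, and other RIG-I stimuli expose a partial interferon loss. Nobody knows why the strain matters or whether other knockouts behave alike, so check yours.

1. Above all, broaden the stimuli. Infect both genotypes with wild-type Sendai and an established strain defective in the C antagonist, at a multiplicity of 10, with ELISA at 24 hours. Include transfected in vitro-transcribed double-stranded RNA. Watch for partial reductions.
2. Assay IFNα, IFNβ and IL-6, judging each separately. If IL-6 drops, examine NF-κB through IκBα transcripts.
3. Express IRF7 equally in both genotypes and blot for its phosphorylation, alongside IRF3 dimerisation. IRF3 alone would miss TRAF6.
4. Put the enzyme back and repeat any condition that showed a defect.

If a defect is rescued, write that the enzyme contributes to that response. Write that these cells do not need it only if responses are normal across stimuli, readouts and times.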